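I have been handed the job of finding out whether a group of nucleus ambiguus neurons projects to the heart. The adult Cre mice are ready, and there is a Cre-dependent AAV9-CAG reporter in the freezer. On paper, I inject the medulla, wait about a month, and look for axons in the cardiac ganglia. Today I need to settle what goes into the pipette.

My instinct is to load neat stock, but AAV here can reportedly turn suddenly toxic after two to three weeks, before I would collect anything. A smooth recovery won't tell me the dose is tolerated. I'll dilute roughly tenfold in sterile PBS, to 1–2 × 10¹² vector genomes/ml, and give 50 nl at each of three sites along the nucleus. With immunostaining, that should still reveal cardiac axons. Since no safe limit is established, I'll first follow a few mice daily for the whole month and go lower if they decline.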